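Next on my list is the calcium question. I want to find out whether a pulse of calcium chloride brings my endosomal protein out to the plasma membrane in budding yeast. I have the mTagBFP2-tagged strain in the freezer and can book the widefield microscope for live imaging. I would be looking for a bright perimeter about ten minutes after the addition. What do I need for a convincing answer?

Most people would start with one treated slide and one control. That could fool me, since many mTagBFP2 organelle fusions in live budding yeast show surface rings in some experiments and not others. It is probably the tag, though possibly blue background. When I see rings, I will image the untagged parent identically in that session to check for background. I also need a GFP version with the same promoter, linker, terminus and copy number. I will count ringed cells for both fusions, with and without calcium, on several days, and claim movement only if calcium consistently increases surface GFP too.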